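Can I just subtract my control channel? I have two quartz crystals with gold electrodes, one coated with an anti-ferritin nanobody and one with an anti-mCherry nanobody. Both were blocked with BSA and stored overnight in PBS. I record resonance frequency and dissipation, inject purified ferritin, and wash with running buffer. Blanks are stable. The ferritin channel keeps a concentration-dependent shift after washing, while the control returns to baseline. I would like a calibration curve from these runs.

You are recording resonance frequency, which reports the load coupled to the crystal. That makes ordinary reference subtraction appropriate.

Similar surfaces need extra care when they are read by open-circuit potential or used to gate a transistor. There, a BSA-blocked control can change potential after touching proteins that subsequently wash away, and subtraction carries that change into the answer. Overnight conditioning in dilute lysozyme is a remedy for that situation. Your instrument does not use electrode potential as its signal, and protein that has left contributes no mass. Keep your present preparation and analyze the runs as follows.

1. Use the same overtone for both crystals, with the same normalization, and confirm that temperature and flow were matched.
2. Average a stable stretch of running buffer before injection to define each channel's zero.
3. Take the frequency change at a fixed time into the wash. Having the same buffer over the crystal at both points removes the contribution of sample viscosity and density.
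4. Calculate Δf(net) = Δf(ferritin channel) − Δf(control). Subtract the corresponding net value for a buffer injection if it is appreciable. Binding should give a negative result.
5. Plot −Δf(net) against concentration, with independent repeats for error bars. If you added increasing doses without regeneration, remember that the response is cumulative, so calibrate with the exposure schedule your unknowns will receive.
6. Fit a line over the linear range, or a saturation curve if the response levels off. Place the detection threshold three standard deviations above the mean blank response on that plot.

Look at dissipation before converting frequency into mass. The Sauerbrey relation assumes a thin, rigid film, and the mass in liquid includes coupled water. For an empirical calibration, you can simply leave the results in hertz.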